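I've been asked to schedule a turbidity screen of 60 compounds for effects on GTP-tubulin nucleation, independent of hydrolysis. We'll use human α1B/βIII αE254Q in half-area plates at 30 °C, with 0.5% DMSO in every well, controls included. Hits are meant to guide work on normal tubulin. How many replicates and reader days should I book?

Solvent effects are the usual concern, but DMSO is matched throughout. What bothers me more is that the readout is a collective behaviour, and every participant carries the same alteration. A minor change at one contact can become a large one when many contacts must form together, and replication won't average it away.

That is probably why pure Q nucleates nearly three times faster than wild type. I'd be sizing the screen around an abnormally short lag, and might select compounds that act on the mutant's peculiarity.

So Q alone won't do as the GTP-state model, and the first booking must be for calibration. I'll start at 20% Q with 80% αE254N, 10 µM in total, and titrate 5–30% Q until seeded growth matches wild type. Then I'll test nucleation independently, comparing slopes of inverse time to 10% of maximum turbidity against concentration. If those agree, I'll run a pilot plate of the blend and set replicates and reader days from its scatter.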